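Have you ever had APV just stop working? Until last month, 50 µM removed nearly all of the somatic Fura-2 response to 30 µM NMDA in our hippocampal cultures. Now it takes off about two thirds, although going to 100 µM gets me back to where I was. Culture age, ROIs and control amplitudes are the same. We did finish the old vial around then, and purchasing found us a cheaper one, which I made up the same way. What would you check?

Check whether the new vial is DL-APV and the old one was D-APV. Nearly all the activity is in the D isomer, so 50 µM of the cheaper racemate gives you only about 25 µM active antagonist. Needing twice as much, with unchanged control responses, fits that very well.

1. Compare the labels, or the old order and the new certificate of analysis. D-AP5 may be listed as D-(-) or (R), and the racemate as DL, (±) or sometimes just AP5. If that's the difference, use 100 µM DL, which is a standard concentration, or go back to 50 µM D.

2. If both are D, suspect a weak stock. The free acid is about 197 g/mol and the monosodium salt about 219, so that mix-up costs only 10% and can't explain this alone. Check the amount supplied and look for undissolved material, especially after thawing. Make a fresh stock, adding equimolar NaOH if the free acid is reluctant to dissolve, and check the pH of the working solution.

3. If the APV checks out, ask whether the NMDA stock changed too. APV is competitive, so stronger NMDA would weaken the block, and a near-maximal Fura-2 response could hide the change in your controls. Fresh NMDA or an older aliquot will test that.

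If the paperwork doesn't settle it, borrow some known D-APV. On the same coverslip, compare 25 and 50 µM of that with 50 and 100 µM of yours, preincubating for a couple of minutes and bracketing with NMDA alone to check for rundown. If a fresh stock sold as D is still half as potent, send the supplier the traces and ask for a replacement.

Flag any experiments run with the new vial at 50 µM, because the residual response could be mistaken for an NMDA receptor-independent component. Before reordering, compare prices per milligram of D isomer, since DL only saves money if it's less than half the price.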